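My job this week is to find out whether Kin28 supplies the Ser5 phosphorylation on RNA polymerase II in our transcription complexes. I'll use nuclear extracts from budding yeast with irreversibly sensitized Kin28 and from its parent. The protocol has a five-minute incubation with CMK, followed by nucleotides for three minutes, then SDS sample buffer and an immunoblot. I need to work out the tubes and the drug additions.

Is one addition of CMK enough? I ask because inhibition of sensitized Kin28 fades in liquid cultures. Phosphorylation goes down within 15 minutes, then comes at least partway back by 60–90 minutes. Not every lab gets the same result, so for a culture experiment I'd check our strain against its parent over that period.

But I'm using nuclear extract, and everything is over eight minutes after the drug goes in. Nobody has settled whether recovery reflects new kinase being made as free drug runs down, or cells adapting. Either would take living cells and time, and these tubes offer neither. The ordinary single-dose protocol is right.

1. I'll thaw both extracts on ice and match their protein concentrations, so that I'm comparing equal amounts of material.

2. I'll assemble complexes on the template as usual and divide each preparation into CMK and DMSO tubes, with the same final solvent concentration. The parent tubes will show whether the drug does anything without the sensitizing allele.

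3. I'll include a tube without nucleotides for each extract. That gives me the phosphorylation already present before the reaction.

4. I'll add CMK once, at the protocol's concentration, and incubate for five minutes.

5. I'll start the reactions with nucleotides at staggered intervals and stop each at exactly three minutes with SDS sample buffer, then heat the samples.

6. I'll blot for phosphorylated Ser5 and total Rpb1, normalize one to the other, and subtract the no-nucleotide background.

7. I'll compare CMK with DMSO within each extract and repeat with independent preparations. A decrease confined to the sensitized extract means that Kin28 contributes that phosphorylation.

There's no call for top-ups or a recovery time course in this assay. I'll make one working dilution of CMK and run the protocol as written.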